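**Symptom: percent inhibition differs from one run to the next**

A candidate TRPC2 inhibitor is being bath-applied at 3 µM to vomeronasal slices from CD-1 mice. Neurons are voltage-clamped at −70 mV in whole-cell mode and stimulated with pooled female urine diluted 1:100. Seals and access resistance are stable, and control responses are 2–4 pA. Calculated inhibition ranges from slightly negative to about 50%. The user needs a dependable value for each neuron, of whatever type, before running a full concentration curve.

**Likely cause:** The control current is too small. These amplitudes are normal for diluted urine, and a 20% block amounts to roughly 0.6 pA, about the size of the noise. Holding at −100 mV still leaves a response of only ten or so picoamperes.

**Remedy:** Switch to 17β-estradiol 3,17-disulfate (E1050). It activates far fewer cells, but their currents can be a couple of hundred times larger.

1. Dilute a DMSO stock to 10 nM in extracellular solution on the day of recording. The high micromolar concentrations used for imaging are unnecessary. Keep DMSO equal in all solutions.
2. Screen the apical layer, which contains the steroid-sensitive V1R neurons. Expect at most about one responder in ten, and possibly fewer than one in a hundred. Calcium imaging may speed the search.
3. Stay at −70 mV and begin with focal 5 s pulses, adjusting if needed. The current should peak at about 5–6 s and decay with a time constant of 2–2.5 s.
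4. Plan on roughly 500 pA inward, so that a 20% block removes about 100 pA.
5. Give repeated pulses in vehicle to determine the recovery interval, rundown and coefficient of variation (CV).
6. Set the number of pulses per condition, n, so that CV × √(2/n) stays under about 0.07. A CV of 0.10 requires five.
7. Add the inhibitor and compute 1 − I(drug)/I(control) within the cell, since neurons differ by hundreds of picoamperes.
8. Confirm that the response returns on washout.

**Cautions:** The expected amplitude rests on few recordings, from mice lacking one or both copies of the type 3 InsP3 receptor gene. Check its size and stability with your mice and internal before starting the curve. Report an apparent IC50 unless you test channel block directly, because the compound could act at the receptor or downstream of TRPC2. E1050 is unsuitable for basal V2R neurons, and other single ligands may give smaller currents.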